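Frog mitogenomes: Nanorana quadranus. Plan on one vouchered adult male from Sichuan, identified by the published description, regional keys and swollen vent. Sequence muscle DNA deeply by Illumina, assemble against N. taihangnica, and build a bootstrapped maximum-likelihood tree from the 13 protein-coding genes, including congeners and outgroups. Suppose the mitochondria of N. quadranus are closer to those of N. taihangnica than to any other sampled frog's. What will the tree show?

The tip will carry whatever name the specimen is given, so consider whether this male could be a similar relative. That would require another species at the collection locality to match both the description and the regional keys. An adult male with the characteristic swollen vent is good material for identification, far better than a tadpole or juvenile, and Sichuan lies within the known range of N. quadranus. Nothing here suggests a mix-up, and the voucher keeps the identification open to inspection. The name can reasonably stand.

Using N. taihangnica as the assembly reference should not pull the two together either. With deep coverage, the coding sequence is determined by the specimen's own reads, including the sites where it differs from the reference.

The 13 genes provide roughly 11,000 aligned bases and evolve quickly enough to carry many informative differences among congeners. They are inherited as one linked unit, so the tree estimates the mitochondrial genealogy, which is exactly the relationship supposed here. Substitutions acquired along the two species' shared maternal lineage will unite them, and the outgroups will root the tree.

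The tree should therefore show **N. quadranus and N. taihangnica as sister taxa** among the sampled frogs, with the other congeners branching outside that pair. Bootstrap support will probably be high, unless their shared ancestral branch is very short.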